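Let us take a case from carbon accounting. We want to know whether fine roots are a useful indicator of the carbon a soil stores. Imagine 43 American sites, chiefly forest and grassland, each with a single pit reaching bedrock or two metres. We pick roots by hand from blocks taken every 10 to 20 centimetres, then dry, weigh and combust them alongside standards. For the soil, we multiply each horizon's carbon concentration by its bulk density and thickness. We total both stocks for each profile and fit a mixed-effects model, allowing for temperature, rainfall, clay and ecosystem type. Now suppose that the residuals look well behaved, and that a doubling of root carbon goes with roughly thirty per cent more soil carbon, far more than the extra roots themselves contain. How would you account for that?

We would first read this as the difference between a supply and its accumulated remains. Fine roots die and are replaced within a few years, releasing exudates as they live, while some of their carbon persists in soil for centuries. A small standing crop can therefore go with a much larger store.

Could we have created the relationship by totalling both stocks over pits of unequal depth? For that, depth would have to drive much of the variation in roots. But most fine roots lie in the top half metre, so continuing to two metres adds only some tens of per cent, whereas root stocks differ severalfold among sites. Unless many pits are extremely shallow, this should contribute little. Rootlets left in the soil samples matter less still, since fine roots typically hold only a few per cent as much carbon as the soil.

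We can thus take roots as a useful indicator, plausibly reflecting long-continued inputs along with conditions that favour both root growth and carbon retention.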